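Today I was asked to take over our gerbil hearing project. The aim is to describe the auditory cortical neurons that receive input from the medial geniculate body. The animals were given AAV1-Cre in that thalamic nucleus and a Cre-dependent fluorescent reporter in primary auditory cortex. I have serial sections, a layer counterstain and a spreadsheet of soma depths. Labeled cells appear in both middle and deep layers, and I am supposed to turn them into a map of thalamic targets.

Cortex projects heavily back to the geniculate, so some of these neurons may have taken up AAV1 through their own terminals. I can't accept them all as targets, but the size of that feedback pathway doesn't tell me the contamination either.

Layers should separate the explanations. I expect thalamic boutons to favor the middle layers and corticothalamic somata to lie deep. I'll establish both patterns in gerbils, labeling geniculate axons in some and injecting FluoroGold at the same site in others.

Then I'll count equal middle and deep areas within the reporter's spread and calculate middle/(middle + deep) for each animal. A viral value near FluoroGold's would suggest backward transport. A large shift toward the boutons would support mainly transsynaptic labeling.

Treating every deep cell as retrograde gives a rough upper limit of (1 − viral fraction)/(1 − tracer fraction). This presumes similar retrograde sampling by both agents and equal reporter performance across layers, so I want a same-capsid constitutive control too.

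Reports from different labs disagree, which is why I must test this pathway myself. The cells remain putative targets until optogenetic recordings confirm input.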